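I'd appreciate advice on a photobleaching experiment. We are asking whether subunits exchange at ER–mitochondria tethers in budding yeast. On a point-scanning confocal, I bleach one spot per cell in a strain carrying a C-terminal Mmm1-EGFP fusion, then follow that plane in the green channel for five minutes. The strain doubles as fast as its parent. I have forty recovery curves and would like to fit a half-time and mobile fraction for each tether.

Establish what you are bleaching before fitting anything. Even in a healthy culture, about a fourth of cells with C-terminally tagged Mmm1 have clusters that lie off mitochondria and show no other ERMES subunits. Each curve depends on a single spot, so one wrong choice misassigns an entire measurement. Recovery behaviour is not a validated way to sort them afterwards.

1. Introduce a mitochondrial matrix marker. For general questions about exchange, use Mdm12 or Mdm34, C-terminally tagged at its own locus.
2. If Mmm1 exchange itself matters, keep your fusion and ideally label a partner in a third colour.
3. Before bleaching, take a whole-cell stack at 0.2–0.3 µm spacing. Choose a spot adjoining a mitochondrion within a slice and containing the partner, if labelled.
4. Fit only spots that remain associated throughout recovery.
5. Record the percentages of Mmm1 spots failing verification and cells containing them, since little is known about variation between strains.

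Present the forty existing curves as recovery at Mmm1 foci of unconfirmed location.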